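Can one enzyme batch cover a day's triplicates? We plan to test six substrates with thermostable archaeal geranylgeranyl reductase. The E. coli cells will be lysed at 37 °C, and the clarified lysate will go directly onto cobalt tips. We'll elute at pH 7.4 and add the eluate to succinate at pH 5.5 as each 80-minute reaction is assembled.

Every replicate depends on a protein staying dissolved after a change of buffer, and a shared stock that fails to do so gives results that agree nicely but are all too low. This reductase can fail that way: after enrichment at 60 °C, it largely precipitates at pH 5.5, for uncertain reasons.

That problem belongs to heat-enriched material, however, and yours goes from mild lysis straight to affinity capture. Prepared that way, the enzyme tolerates acidification. Go ahead with one pooled eluate for all eighteen reactions and your usual controls, keeping the elution at pH 7.4 and acidifying at assembly, just as you planned.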